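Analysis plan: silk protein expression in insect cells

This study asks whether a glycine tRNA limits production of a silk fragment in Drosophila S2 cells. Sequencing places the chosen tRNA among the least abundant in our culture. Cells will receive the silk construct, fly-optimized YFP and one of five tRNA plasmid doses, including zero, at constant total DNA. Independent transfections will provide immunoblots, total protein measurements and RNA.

The primary endpoint will be silk signal S per total protein P, expressed at dose d as [S(d)/P(d)] / [S(0)/P(0)]. YFP will be a secondary endpoint, calculated by the same formula.

We will not presume that YFP is a neutral transfection control, whichever glycine codons it uses. An optimized reporter can respond to a scarce tRNA that conventional pairing rules say it barely needs, as GFP does to tRNA-Thr(UGU) in human HEK293 cells. Any comparable rise here would cause silk/YFP to underestimate the benefit by that factor. Whether this extends to fly cells or glycine tRNAs is uncertain.

We will therefore run a parallel dose series with YFP but no silk construct, and another with an unrelated tRNA. YFP will be accepted as a normalizer only if it is unchanged across doses. Otherwise, silk/YFP will be labeled as relative responsiveness.

Estimates will be averaged over transfections, with plasmid uptake assayed if delivery appears biased. Both transcripts will be quantified against an endogenous reference so that protein per mRNA can also be reported.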